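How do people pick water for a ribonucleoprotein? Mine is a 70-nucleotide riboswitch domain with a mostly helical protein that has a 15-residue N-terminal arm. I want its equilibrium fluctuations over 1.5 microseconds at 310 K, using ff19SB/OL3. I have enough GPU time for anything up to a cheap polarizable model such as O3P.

You're measuring motion, and motion is also what ill-matched parameters produce. If solvent attraction outweighs a molecule's own cohesion, its least anchored parts peel away and inflate the fluctuations.

Your arm is a likely starting point. O3P with ff19SB/OL3 can disorganize a bound protein well inside your run time, probably through that sort of mismatch, so you'd overestimate flexibility while apparently sampling better.

Use fixed-charge water and matching ions, in two setups: ff19SB/OL3 with OPC, and ff14SB/OL3 with SPC/E. You need the second because OPC, although fine for some complexes over 500 ns, can disrupt intricate RNA folds in longer runs, and possibly your interface too. Run about four 500 ns replicas of each, then extend, monitoring interface and riboswitch tertiary contacts all the way. Keep protein and RNA RMSD separate, and watch the frames behind any large fluctuation for unraveling before you report it.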